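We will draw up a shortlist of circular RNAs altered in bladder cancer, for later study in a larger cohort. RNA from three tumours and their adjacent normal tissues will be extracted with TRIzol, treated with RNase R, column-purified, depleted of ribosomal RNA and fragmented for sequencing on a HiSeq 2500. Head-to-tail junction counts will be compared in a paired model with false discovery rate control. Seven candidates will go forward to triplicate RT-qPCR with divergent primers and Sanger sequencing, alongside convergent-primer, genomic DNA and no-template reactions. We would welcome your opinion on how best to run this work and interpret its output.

I'll follow one circular RNA from the operating theatre onwards. Once the blood supply is cut, its cell becomes stressed and linear messages begin to change, but the circle has no ends for exonucleases to attack and turns over slowly. A wait of minutes should barely alter it, so prompt, matched freezing of each pair is sufficient. TRIzol then inactivates nucleases, and RNase R removes most linear neighbours while intact circles largely survive. Fragmentation opens the circle only after this selection, leaving its junction sequence readable.

Could a linear molecule impersonate it? A trans-spliced or rearranged transcript can carry the same junction, and reverse transcriptase can create one by switching templates. To spoil the shortlist, though, these would have to survive digestion, recur across patients and differ consistently between tissues. Most will fail those hurdles. Genomic DNA reactions address rearrangements, while Sanger sequencing of a precise join at canonical splice sites argues against copying artefacts. Trans-spliced RNA would pass those two checks, but should usually be digested. I would expect occasional impostors among weak calls and few among well-supported candidates.

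Digestion efficiency can also vary between tubes and distort abundance. It is unlikely to produce large, consistent changes if pairs are processed together, and I can check it by running qPCR on reserved, undigested RNA.

I would proceed as planned, choosing seven candidates with good junction counts and substantial changes in the same direction in all three pairs. I'd quantify them in undigested RNA using random priming and stable reference genes, and compare digested with mock-treated aliquots to confirm resistance. Those that pass are very likely real circles that differ between these tumours and their adjacent tissues. That is a sound shortlist, with generality and the contribution of tissue composition left for the larger cohort.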